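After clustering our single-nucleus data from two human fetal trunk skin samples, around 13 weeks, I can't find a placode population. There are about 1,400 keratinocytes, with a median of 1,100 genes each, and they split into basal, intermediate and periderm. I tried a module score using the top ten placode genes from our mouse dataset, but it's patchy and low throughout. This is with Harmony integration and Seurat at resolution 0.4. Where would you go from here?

My best bet is that you captured few or no placodes. Trunk lags behind scalp and is barely starting at 13 weeks, especially if that is menstrual age.

1. Check matched tissue by EDAR and SHH RNAscope, or H&E. If placodes are absent, use scalp or trunk at 15 to 17 weeks.
2. Meanwhile, recluster basal cells per sample, without Harmony, at resolution 1 to 2. A dozen placode nuclei could easily be hidden.
3. Replace the mouse score with a search for nuclei coexpressing EDAR, LEF1, LHX2, WNT10B or SHH. Mouse lists often include Dkk4, which is essentially undetectable in native human placodes and would dilute the score. Dermal condensate cells expressing SOX2 would be supporting evidence, though the earliest human condensates lack it.

If sections show placodes but clustering doesn't, map onto the Gopee 2024 prenatal skin atlas before paying for more nuclei, ideally from enriched epidermis.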